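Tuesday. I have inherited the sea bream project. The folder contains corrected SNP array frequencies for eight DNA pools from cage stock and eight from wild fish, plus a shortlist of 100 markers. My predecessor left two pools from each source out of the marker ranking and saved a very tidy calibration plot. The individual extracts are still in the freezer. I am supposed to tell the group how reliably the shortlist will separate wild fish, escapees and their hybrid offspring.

These numbers began as fluorescence from mixed DNA, so nobody counted alleles. A scarce shared allele could have registered as zero, and measurement scatter itself raises Fst. My simulated hybrids could therefore be too easy to spot. The tidy plot cannot exclude that, and the spare pools were measured identically.

I need a yardstick first. I'll have the members of some pools genotyped separately, avoiding calibration fish, and compute genome-wide and shortlist Fst both ways against one unchanged comparator.

Then I'll turn 0 and 1 into ε and 1 − ε, using 0.025 unless the missed alleles suggest otherwise. In both populations, each f becomes the first Beta(kf, k(1 − f)) draw that narrows its gap to the other population. I'll try k = 200 and go lower until panel Fst between simulated parents loses at least what pooling added. Only then will I score hybrids.

Marker selection still needs its own check on independent populations. I'll also label the frequencies as deliberately shifted, since this rule of thumb has only simulation behind it.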